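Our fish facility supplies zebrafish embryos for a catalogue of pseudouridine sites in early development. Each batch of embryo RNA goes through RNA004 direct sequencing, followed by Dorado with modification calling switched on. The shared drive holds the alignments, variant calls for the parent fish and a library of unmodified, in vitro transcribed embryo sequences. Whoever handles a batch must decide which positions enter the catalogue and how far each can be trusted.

The customary check is to demand U-to-C mismatches at each site. RNA004 usually reads pseudouridine as U, so that check throws away real sites.

1. Apply no minimum mismatch, because even 10% can reject a fully modified position.
2. Mask parental variants and never count C calls as modified, because polymorphism and mismapping also produce them.
3. Require 20 reference-matching reads classified as modified or canonical, because smaller counts are noisy.
4. Measure the false-positive rate of each site's centred 9-mer in the unmodified library, using identical model and thresholds, because background depends on the bases in the pore.
5. Subtract that rate from the site's modified fraction. Keep values of 20% or more, ranked, since calls explained by background are probably artefacts.
6. Flag shallow sites, low-complexity sequence and putative modifications within five bases, where calls are less reliable.
7. Enter "high confidence" only with independent evidence from matching embryos, because replicates share systematic errors.
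8. Test key sites on paired modified and unmodified oligos, because other labs report mixed results.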